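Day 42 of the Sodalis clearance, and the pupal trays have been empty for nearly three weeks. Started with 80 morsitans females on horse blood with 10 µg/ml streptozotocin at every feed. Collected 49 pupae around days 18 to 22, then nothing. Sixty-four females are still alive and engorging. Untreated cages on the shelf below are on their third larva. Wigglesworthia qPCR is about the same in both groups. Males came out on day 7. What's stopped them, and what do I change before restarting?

Your streptozotocin dose is almost certainly too high. At 2.5 µg/ml and above it atrophies morsitans ovaries and stops deposition after the first larva. Wigglesworthia density stays normal, so your qPCR gives no warning. The drug is probably directly toxic to the fly, though the mechanism is uncertain. Removing the males isn't the problem, because females store sperm for life and 49 pupae show that most had mated.

Much less likely, Wigglesworthia is present but no longer supplying enough B vitamins, since qPCR also counts damaged cells. A problem with the treated blood matters only if its batch, storage or added buffer differs from the controls'. If so, match these and include a vehicle control.

Dissect ten treated females and five controls now, and check the trays under a microscope for aborted eggs and tiny larvae. I'd expect shrunken ovaries from drug damage. Normal follicles with abortions or stunted larvae point more towards nutrition or poor milk production. Look at the spermathecae and bacteriomes while you're there.

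Move the remaining females to drug-free blood, but don't count on recovery. If the ovaries look normal, give half of them yeast extract at about 1% w/v and watch for three to four weeks. Recovery in both groups suggests reversible toxicity, while recovery only with yeast implicates Wigglesworthia function.

Restart with newly emerged females on 0.5 µg/ml at every feed, continuing while they breed, and make the drug up fresh each time. That should preserve fecundity and still give Sodalis-free offspring, so judge clearance in them. Compare larvae per surviving female with controls through the second and third cycles, since the first hides the damage. If clearance is partial, repeat the same dose in the next generation.

Above all, keep those 49 pupae, which should emerge around days 48 to 55. Breed them in pairs on clean blood with their own membranes, then test parents and offspring for both symbionts. You may already have your founders.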